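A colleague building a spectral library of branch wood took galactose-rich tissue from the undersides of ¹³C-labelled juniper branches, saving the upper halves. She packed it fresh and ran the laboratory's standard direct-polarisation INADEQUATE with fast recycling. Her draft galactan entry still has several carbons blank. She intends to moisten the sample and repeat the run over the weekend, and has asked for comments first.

The repeat will probably leave the same blanks. Conifer branches form compression wood on their undersides, and galactan in that tissue can be rigid and disordered without ever having dried. Fast recycling then offers little selectivity, broad lines disappear among cellulose signals, and extra water seldom helps much.

This picture rests on young plants of a single pine species, so she should test juniper by comparing 1D cross polarisation with direct polarisation at 2 s and 20 s. Sharp galactan peaks favoured at 2 s would support her original experiment.

If the lines stay broad, the weekend should go to identical cross-polarisation proton-driven spin diffusion spectra of the lower and upper halves, using 30 ms mixing to keep correlations largely within residues. She should slice both at the galactose C4 shifts, 78.5 ppm for 4-linked units and 69.5 ppm for terminal ones, and calculate lower − k × upper. Matching cellulose at 89 ppm gives a first k. Only complete galactose patterns that survive changes in k belong in the library, and they should be entered as assignments without quantities.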